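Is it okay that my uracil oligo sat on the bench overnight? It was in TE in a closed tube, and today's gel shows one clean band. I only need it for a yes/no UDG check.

Yes, it's fine, so go ahead and use it. Deoxyuridine in DNA is stable at room temperature, and TE protects the oligo by holding the pH steady and tying up the metals that most nucleases need. Your clean band agrees with that. UDG doesn't need magnesium, so the EDTA won't interfere either.

For the check, incubate about 5 to 10 pmol of oligo with 1 to 5 units of UDG in 10 to 20 µL of its buffer for 30 minutes at 37 °C. Use less DNA if it's labeled. The usual E. coli enzyme works well on single strands, so there's no need to anneal it.

Remember that UDG removes the base but leaves the backbone intact, so you need a cleavage step to see the result. Add NaOH to 0.1 M, heat for 10 minutes at 90 to 95 °C, mix with formamide loading buffer, and run it on a 15 to 20% urea gel.

Include a tube without UDG that gets the same NaOH and heat. That lane should stay full length while the UDG lane gives the shorter product, which also confirms that the oligo came through the night unharmed. The rest of the stock can go back to −20 °C.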